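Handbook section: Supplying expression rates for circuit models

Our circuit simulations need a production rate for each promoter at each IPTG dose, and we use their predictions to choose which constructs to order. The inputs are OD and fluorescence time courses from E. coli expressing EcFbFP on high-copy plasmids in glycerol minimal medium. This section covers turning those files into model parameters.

1. Validate the reporter before fitting. Here EcFbFP can fade despite constant transcription, partly through degradation and possibly through flavin shortage. Direct fitting could build a fictitious shutdown into every simulation.
2. Make iLOV and YFP versions, keeping promoter, vector and host unchanged. iLOV is usually more faithful, and YFP provides a flavin-independent check. Compare them in your medium at each dose, with aeration because YFP needs oxygen.
3. Subtract the fluorescence/OD of nonexpressing cells to obtain c, since background matters for dim reporters.
4. Fit the growth rate μ where ln(OD) is linear, and the slope s of ln(c) over that interval. Net production per biomass is c(μ + s), which accounts for dilution but leaves reporter losses uncorrected.
5. Model a promoter as changing only when YFP agrees. Otherwise, blot equal biomass at three exponential-phase times to distinguish declining protein from dark protein.
6. Export rates only from reporters and conditions that match the benchmark. Check each promoter, because the evidence for this drift comes from one strain and one strong promoter.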